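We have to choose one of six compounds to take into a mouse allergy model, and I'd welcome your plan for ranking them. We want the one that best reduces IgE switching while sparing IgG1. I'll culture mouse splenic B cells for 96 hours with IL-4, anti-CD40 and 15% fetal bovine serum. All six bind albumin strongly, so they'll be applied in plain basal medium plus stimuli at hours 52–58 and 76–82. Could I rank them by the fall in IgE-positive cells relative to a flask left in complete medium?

Fix the dosing medium first, because it produces the very pattern you are selecting for. In these cultures, serum supplies glucocorticoid activity that supports IgE switching. Removing it for two 6-hour windows lowers IgE and leaves IgG1 almost intact. Against your flask, all six compounds could appear selective, and you could commit animals to one that does nothing.

1. Stimulate a common pool of cells in 15% serum with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. From hour 48, use 5 ng/mL and 0.5 µg/mL, respectively.

2. Prepare basal medium with those lower stimulus concentrations and 100 ng/mL corticosterone. This restores IgE switching without protein, although the level may not equal that in serum. Dexamethasone works at the same dose, but it nudges up IgG1, which is part of your selection rule. B-27 at 2% would be the choice if protein were acceptable, but it contains the albumin you need to avoid.

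3. At hour 52, wash all compound and vehicle wells into this medium and add their treatments. Keep the steroid dose identical throughout the plate, since steroid can raise IgE in its own right.

4. At hour 58, wash the cells and return them to serum medium with both stimuli.

5. Repeat the whole exposure, including corticosterone, from hour 76 to hour 82.

6. At hour 96, measure the IgE-positive and IgG1-positive percentages of live B cells by flow cytometry.

7. For each isotype, divide the percentage with compound by the percentage in the matched vehicle wells. Leave the undisturbed flask out of this calculation, as it differs in serum exposure, washing and steroid.

Rank the compounds on those ratios, and advance the one that most reduces IgE against matched vehicle while preserving IgG1.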